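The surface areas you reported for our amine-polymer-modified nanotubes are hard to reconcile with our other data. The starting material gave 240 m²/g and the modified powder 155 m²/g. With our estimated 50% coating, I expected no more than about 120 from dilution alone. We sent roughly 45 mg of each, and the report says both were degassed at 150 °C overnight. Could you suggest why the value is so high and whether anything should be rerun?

I would first check how the 50% was estimated, although our degas may also have removed some coating. I would consider these causes in order:

1. The coating is below 50%. About 35% would give 155 m²/g by dilution alone. If you used TGA in air or oxygen, amine-coated oxidised tubes may burn alongside the polymer and be counted as coating, even after subtracting a bare tube run. Check by CHN analysis of the dried modified powder, uncoated tubes and neat polymer: polymer wt% = 100 × (N_modified − N_tubes)/(N_polymer − N_tubes), where N is nitrogen wt%. Also check whether your estimate includes moisture or comes from the feed ratio, and whether it means 50 g per 100 g of tubes, which predicts 160 m²/g.

2. Polymer was lost during degassing, exposing surface and reducing dilution. 150 °C is harsh for many amine polymers. Comparing masses before and after degassing is the quickest check, although water and CO2 contribute. TGA under nitrogen of the returned powder beside untouched material would settle it.

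3. The reference is different. If the starting sample preceded an oxidation or sonication step, opening and debundling may have raised the area. Tubes processed identically without polymer would be the right comparison.

Your 45 mg provided about 7 and 11 m², normally adequate for nitrogen BET, though we should verify the recorded masses and fits.

If the 50% holds or the degas loss was large, please send fresh modified powder, ideally 100 mg or more. I suggest degassing under vacuum at 60 to 80 °C overnight, measuring, then repeating on the same portion after 150 °C. A rise in area with further mass loss would implicate the degas.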